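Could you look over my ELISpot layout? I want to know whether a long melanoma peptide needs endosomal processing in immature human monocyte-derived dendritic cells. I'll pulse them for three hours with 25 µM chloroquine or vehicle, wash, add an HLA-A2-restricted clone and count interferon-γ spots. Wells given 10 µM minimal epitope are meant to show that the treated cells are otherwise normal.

Set aside identically treated immature cells for HLA-A2 and viability staining. Limited evidence shows that this chloroquine exposure can reduce surface HLA-A2 while minimal-peptide responses remain normal, and counting spots won't close that gap.

If staining, viability and peptide spots all match vehicle, attribute inhibition to processing. Should HLA-A2 fall, its contribution is uncertain, so start by titrating the epitope to a subsaturating dose that gives about as many spots as the untreated long peptide. If chloroquine spares that response, favor processing and seek independent confirmation. If those spots decline too, call the response drug-sensitive and leave the route unassigned.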